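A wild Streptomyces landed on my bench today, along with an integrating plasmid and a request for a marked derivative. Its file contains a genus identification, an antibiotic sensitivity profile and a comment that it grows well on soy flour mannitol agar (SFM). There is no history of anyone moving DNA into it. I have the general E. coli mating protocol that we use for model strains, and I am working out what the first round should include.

Above all, I need casein starch agar next to SFM in round one, with 10 mM MgCl₂ in each. Healthy growth on SFM does not tell me that mating will work there. If the agar is wrong, I could spend weeks changing cell ratios and see only empty plates. Support for casein starch is slim across isolates, so I will let my own paired plates decide.

Next comes the donor. Our habitual ET12567/pUZ8002 helps if the recipient cuts methylated DNA, but this one might not. I will put S17-1 on both agars too, since the gain could exceed tenfold.

For each pairing, I will plate heat-shocked, pregerminated spores at 10⁷ and 10⁸ with 10⁷–10⁸ washed donors, allow 14–20 hours at 30 °C and apply the antibiotic overlay. Each agar gets a plasmid-free donor control.

I must also resist tidying up. Nothing gets discarded before day ten, and wet-looking colonies without spores may be exconjugants reacting to magnesium. I will move them to selective plates free of added magnesium and calcium, then check integration by PCR.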